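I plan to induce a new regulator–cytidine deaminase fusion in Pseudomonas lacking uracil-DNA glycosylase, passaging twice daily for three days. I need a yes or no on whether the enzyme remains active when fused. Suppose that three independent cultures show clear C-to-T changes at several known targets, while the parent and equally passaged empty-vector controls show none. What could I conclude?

Three days of growth gives fitter cells time to displace burdened ones. With these fusions, the edited fraction can be greatest around 24 hours and shrink afterwards, probably because some edits slow their carriers. Your percentages might well be below their maximum.

For that loss to mislead you, however, your conclusion would have to rest on the amount of editing or on its absence. Yours rests on its presence. Losing edited cells cannot explain the enzyme's characteristic changes appearing at several expected sites, in independent cultures, and only with the fusion. A stronger signal on an earlier day would give the same answer.

Keep your schedule and, given that result, report that the fused deaminase is active.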